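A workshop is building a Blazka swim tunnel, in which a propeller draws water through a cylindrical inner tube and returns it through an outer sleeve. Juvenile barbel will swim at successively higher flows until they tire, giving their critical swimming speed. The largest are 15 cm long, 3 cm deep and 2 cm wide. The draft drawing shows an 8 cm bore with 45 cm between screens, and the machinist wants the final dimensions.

Whatever the tube's shape, all the water must pass between fish and wall. An elliptical body of depth d and width w has area πdw/4. A bore D has area πD²/4, so the blocked fraction is b = dw/D². By continuity, mean speed beside the fish is inlet speed divided by (1 − b).

The draft gives b = 6/64, about 9%, within the customary 10%. However, local flow peaks exceed that mean, and confined fish restrict their tail amplitude even when the tail clears the walls. Critical speed can read a fifth to a quarter low, and the standard solid-blocking correction restores only about a fifth of the loss.

We must therefore choose b first and solve for the bore:

D = √(dw/b).

For accurate values, b = 0.02 gives 18 cm, rounded up. If the pump cannot supply that, the precautionary ceiling of 0.05 gives 11 cm. Bursting and recovering require four body lengths, so separate the screens by at least 60 cm.

These limits rest on juveniles of one species, and 5% is unproven. Check a smaller bore against one near 2%, using size-matched barbel, separate calibrations and identical protocols.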